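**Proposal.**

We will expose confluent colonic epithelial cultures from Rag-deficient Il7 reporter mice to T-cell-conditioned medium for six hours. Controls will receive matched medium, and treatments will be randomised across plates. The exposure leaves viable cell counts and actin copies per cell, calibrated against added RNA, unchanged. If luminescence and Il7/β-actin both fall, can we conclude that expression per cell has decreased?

**Review.** Plate position is a familiar worry, but randomisation deals with it. Comparing total light with a ratio also raises the question of a shifting reference, as when the calcium dye Fura-2 fades unequally at two wavelengths and its ratio drifts.

In lymphopenic mice, restoring T cells can shrink the epithelium and dim the gut, while normalisation cancels the loss and Il7/β-actin rises, probably because IL-7 consumption relieves repression. That finding varies between labs and should be checked in any animal follow-up.

Such a split needs a change in the number of producers or in the reference RNA, and your cultures have neither. Light per well and normalised mRNA therefore both reflect the average cell. Use ordinary actin normalisation, compare independent cultures with their matched controls, and interpret a fall in both readouts as lower Il7 expression per cell.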